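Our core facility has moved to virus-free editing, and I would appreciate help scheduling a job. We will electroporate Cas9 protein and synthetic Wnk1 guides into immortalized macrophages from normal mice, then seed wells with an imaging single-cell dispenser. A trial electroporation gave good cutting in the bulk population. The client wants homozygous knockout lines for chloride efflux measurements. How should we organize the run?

Most people would optimize the pulse and dispense extra plates, but better delivery cannot keep nulls alive. Losing WNK1 favors NLRP3 activation, which probably eliminates these macrophages during outgrowth, however Cas9 enters.

Ask the client for a parent lacking caspase-1, ASC or NLRP3, which should suit chloride measurements. Electroporate that line, dispense enough cells for 30–40 colonies, and confirm knockouts by sequencing and blotting. Budget provisionally for one null per five colonies, checking this against your first plate.

If the client needs inflammasome function, use inducible Cre in floxed cells and assay promptly, uncloned.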